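A pharmacologist would naturally assume that more drug gives a clearer test. Yet at 10 mM, lidocaine needs two ion channels to release a peptide from mouse nerves, whereas at 30 mM another mechanism releases it even from nerves lacking both. The channels then look dispensable. An output with two possible sources can't tell you which one is working.

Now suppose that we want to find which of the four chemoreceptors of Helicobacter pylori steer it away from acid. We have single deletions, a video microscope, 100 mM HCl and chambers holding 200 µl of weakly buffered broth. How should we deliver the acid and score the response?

We too are removing one part at a time and watching a shared output, so any substitute will conceal the loss. Our receptors correspond to the channels, and escape to peptide release. A true acid sensor will look unimportant if another covers for it.

Our dose matters as well, though here it can make the wrong receptor look essential. Pipette in 10 µl, and the whole broth can fall by two pH units. That is probably why a mutant that forms no band minutes later can still flee a gradient perfectly well. Complementation won't expose the error, because the rescued cells sit in the same acidified broth.

So let a microinjection needle release 25–100 mM HCl at about 0.4 picolitres per minute, leaving bulk pH unchanged. Film from five seconds before insertion until thirty seconds after. Wild type should clear within about ten seconds, while a motile, nonchemotactic control stays put. Then delete the receptors in pairs, and look for the combination that abolishes escape.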